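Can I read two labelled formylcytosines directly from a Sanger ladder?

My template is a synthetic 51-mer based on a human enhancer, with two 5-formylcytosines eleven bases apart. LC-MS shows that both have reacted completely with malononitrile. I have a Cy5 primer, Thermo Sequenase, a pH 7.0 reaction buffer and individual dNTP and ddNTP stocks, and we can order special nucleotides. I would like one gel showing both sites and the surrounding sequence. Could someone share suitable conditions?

At pH 7.0, Thermo Sequenase inserts both A and G opposite this adduct, and it is A insertion that makes it pause. Boosting dATP because the adduct "reads as T" would thus put stall bands across your gel and leave fewer strands to reach the second site. A fourfold excess of dGTP over dATP should roughly halve A insertion relative to equal amounts.

Build your master mix around that ratio. Each 10 µL reaction needs 37.5 µM dATP and 150 µM dGTP, with dCTP and dTTP at 75 µM apiece, along with 4 pmol template, 3 pmol primer and 2 U polymerase. Make six reactions that differ as follows.

- The background reaction gets no terminator.
- The A reaction gets 1.125 µM ddATP.
- The G reaction gets 4.5 µM ddGTP.
- The C reaction gets 2.25 µM ddCTP.
- The T reaction gets 3 µM ddTTP.
- The adduct reaction gets 112.5 µM 3,7-dideaza-ddATP, which may be a custom order.

Hold them at 60 °C for two hours to accommodate slow insertion, then resolve them by denaturing PAGE.

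Read the surrounding sequence from the four conventional lanes. They could mislead you into calling the adduct C, since ddGTP terminates there to some extent. Accept each site only if the dideaza band is strong and clearly exceeds the background lane. That analogue needs to be protonated to prefer the adduct over T, so maintain pH 7.0, and dilute it if template T positions show up.

Some pausing is to be expected. If it dominates the background lane, titrate dATP:dGTP lower while preserving each ddNTP:dNTP proportion. Judge by truncated versus complete product, and look out for fresh stops from insufficient dATP. Your LC-MS can identify the base inserted in a stalled strand.

The evidence extends only to qualitative reads of a few synthetic strands near 50 bases with one or two adducts, so use your known positions as a check. Longer templates, other enzymes or another pH need the ratio retested. Genomic DNA and PCR remain unvalidated, and the mix would suppress the signal in a C-to-T conversion assay.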